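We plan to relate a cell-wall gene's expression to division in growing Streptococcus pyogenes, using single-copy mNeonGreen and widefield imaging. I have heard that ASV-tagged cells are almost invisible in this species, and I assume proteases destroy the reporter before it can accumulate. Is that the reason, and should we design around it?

Yes, design around it, because ASV does leave cells almost invisible in at least one strain. Faster degradation probably contributes, though the construct might also yield less fluorescent protein to begin with.

LDD keeps cells visible, but cultures lose about half their signal within three hours of blocked translation, so your stable control should be untagged. Before interpreting dimming, check that LDD cells roughly halve yet stay above background after three hours in 100 µg/mL spectinomycin, then confirm with a real shutdown. Start with LDD, and leave changes within one division cycle to mRNA measurements.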